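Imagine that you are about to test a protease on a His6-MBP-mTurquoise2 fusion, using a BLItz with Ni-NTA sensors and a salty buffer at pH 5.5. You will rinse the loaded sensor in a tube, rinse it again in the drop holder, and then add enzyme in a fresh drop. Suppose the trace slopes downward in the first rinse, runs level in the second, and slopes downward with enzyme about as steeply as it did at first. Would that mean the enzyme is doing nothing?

No, it may well be cutting. These substrates normally lose signal in the first tube wash and stop losing it in the following drop, so subtracting that first slope could erase real activity. Perhaps the drop itself helps, or perhaps the loosely bound protein has already gone.

Your proper comparison is a buffer blank and an inactive enzyme taken through the whole sequence: 60 seconds in a 250 µL tube, 30 seconds in a 4 µL drop, then a 4 µL reaction drop. If those stay nearly flat, call your fall cleavage.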